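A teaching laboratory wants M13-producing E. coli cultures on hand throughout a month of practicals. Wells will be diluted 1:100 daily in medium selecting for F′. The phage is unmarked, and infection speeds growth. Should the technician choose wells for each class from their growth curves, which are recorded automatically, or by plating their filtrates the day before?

The first method judges an inherited element by a trait of its carrier. Over many generations the two can part company, because an unselected element may fail to reach every daughter, while the trait can arise in other ways.

Here, imperfect inheritance probably produces phage-free bacteria, and these can remain fast growers. Growth curves could therefore send students wells that yield no plaques.

Plating is the sound choice. Spot 2 µl of filtrate on a lawn of susceptible ancestor every five passages and before each class. Testing alone may leave few usable wells, however, since M13 can disappear from most despite its growth benefit and the selection for F′. Adding about 1% uninfected ancestor at every transfer can maintain it. To 196 µl of medium, add 2 µl of old culture and 2 µl of ancestor, freshly grown from frozen stock to similar density and diluted 1:100.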